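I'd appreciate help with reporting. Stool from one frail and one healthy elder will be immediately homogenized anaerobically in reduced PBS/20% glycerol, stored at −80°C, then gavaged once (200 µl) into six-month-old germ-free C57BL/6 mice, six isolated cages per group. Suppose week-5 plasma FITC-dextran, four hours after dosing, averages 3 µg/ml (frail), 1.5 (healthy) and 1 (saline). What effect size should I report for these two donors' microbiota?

Let's start with what the reader sees: fluorescein fluorescence in plasma. At four hours, that reflects how much tracer crossed the gut wall, balanced against how much the kidneys cleared. So we ask whether frail recipients could reach 3 µg/ml without any extra passage across the gut.

Plasma has its own fluorescence, and microbial metabolites could alter it. However, taking saline to mean sham-gavaged mice that also received tracer, their entire signal, background included, is only 1 µg/ml. Background would have to differ between the colonized groups by more than that whole signal to explain our gap. That is unlikely on the same diet, and pre-dose plasma with plasma-matched standards accounts for it.

Next we consider transit and clearance. For clearance alone to explain the result, we would need roughly a halving of renal filtration or more, which is implausible in otherwise healthy adult mice after a stool transfer. Transit matters most against the saline animals, which remain germ-free, with slow guts and enlarged ceca. Both donor groups have had five weeks of colonization, so transit could contribute to their difference but is unlikely to dominate it.

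Now suppose the donor made no difference. We would expect both colonized groups to sit together, though not necessarily at the germ-free value. That makes healthy recipients our comparator and saline a separate biological reference. Subtracting it as a blank would give 2 divided by 0.5, a misleading fourfold effect.

We should therefore report 1.5 µg/ml higher plasma FITC-dextran, a twofold ratio, in recipients of this frail donor's microbiota than in recipients of this healthy donor's, consistent with greater intestinal permeability. We add a 95% confidence interval from the six cage means per group and list saline separately. As you framed it, this estimate describes these two microbiota, rather than frailty generally.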